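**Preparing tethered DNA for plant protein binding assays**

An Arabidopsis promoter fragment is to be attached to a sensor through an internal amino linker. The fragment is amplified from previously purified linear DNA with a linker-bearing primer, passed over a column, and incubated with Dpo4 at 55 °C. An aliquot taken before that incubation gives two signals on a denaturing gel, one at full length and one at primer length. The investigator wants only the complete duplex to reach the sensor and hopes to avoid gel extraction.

This pattern arises when PCR ends before its primers are exhausted and the column retains some alongside the product. Exonuclease I can remove them, provided they stay single-stranded. In a bypass mixture cooled to 37 °C, however, short complementary stretches can hold primers together, and Dpo4 can extend them with the remaining dNTPs. The resulting dimers resist digestion and may copurify with the fragment. Because extension can compete with digestion, the essential measure is to make extension impossible first.

1. Assess residual primer by denaturing PAGE with a sensitive stain such as SYBR Gold. Treat an untested sample as positive.
2. For a positive sample, as here, column-purify immediately after the 55 °C incubation to remove polymerases and dNTPs. Brief heating is inadequate because Dpo4 is thermostable. Only samples without detectable primer may proceed straight to step 4.
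3. Supplement the eluate with a compatible magnesium-containing buffer, such as ThermoPol, to 1X.
4. Reserve an aliquot. Add 0.5 µl of Thermolabile Exonuclease I for every 100 µl of cooled sample and incubate for 4 minutes at 37 °C.
5. Keep the tube on ice while the block warms to 80 °C, then heat it for 1 minute.
6. Purify on a column with two washes, eluting in 10 mM Tris-HCl, pH 8.0.
7. Run the product beside the reserved aliquot on native and denaturing gels.

A successful preparation contains full-length DNA alone. A new band between primer and product suggests dimers, and additional nuclease is unlikely to help. Gel-purify the batch or remake it with step 2 included.

These precautions derive from qualitative observations in a single laboratory. The risk probably varies with primer concentration and complementarity, so step 7 matters for each new pair. Fragments amplified directly from a plasmid still require gel extraction, because Exonuclease I leaves plasmid intact.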